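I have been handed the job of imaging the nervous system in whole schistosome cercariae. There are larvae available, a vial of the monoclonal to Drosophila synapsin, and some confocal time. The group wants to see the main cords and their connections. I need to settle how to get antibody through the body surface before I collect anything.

My instinct is Proteinase K, but access is useless if the antibody has nothing left to bind. Synapsin staining is sensitive to that enzyme. Could a tubulin co-stain reassure me? Only if I look at the nerves, since they often go dark after a brief digest while flame cells keep glowing.

I will therefore rely on detergent alone: 4% formaldehyde for 2 hours, a rinse, then 1% SDS in PBS for 20 minutes. If the cords come out faint, I must not assume poor penetration and reach for protease.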